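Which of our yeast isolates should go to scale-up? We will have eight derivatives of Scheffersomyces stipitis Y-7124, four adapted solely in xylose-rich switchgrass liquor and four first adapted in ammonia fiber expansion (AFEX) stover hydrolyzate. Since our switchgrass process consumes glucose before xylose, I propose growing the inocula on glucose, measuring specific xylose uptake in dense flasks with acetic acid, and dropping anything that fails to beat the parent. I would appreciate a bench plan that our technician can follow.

Add xylose-grown inocula before you drop anything. After glucose growth, AFEX-adapted strains look much like the parent in this assay, although they lead after xylose growth. Liquor-adapted cells show the opposite pattern, at least in the one line for which it is established. A cut based on either sugar can cost you about half of your improved strains.

Matching the order of sugars in your process does not make the cut safe. Glucose-grown rank translates poorly to glucose-rich switchgrass hydrolyzate. The last strain on that list can deliver the most ethanol per liter per hour there, and can beat the parent in mixed sugars with acetic acid.

Have your technician proceed as follows.

First, grow all eight isolates and the parent in defined medium with 150 g/L glucose, and in parallel with 150 g/L xylose. Hold these eighteen precultures at pH 6 and 25°C for 96 h.

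Second, assay each for remaining sugar and ethanol when you collect the cells. Their condition at that point could account for a change in rank, as could a better transition between sugars, so don't assign a cause from the rates.

Third, prepare defined medium at pH 6.0 with 75 g/L xylose and 5, 10 or 15 g/L acetic acid. Inoculate all three from every preculture to an A620 of 50, giving 54 flasks per replicate. Expect rising acid to slow the glucose-grown cells proportionally more.

Fourth, follow xylose and biomass, and calculate uptake as grams of xylose consumed per gram of cells per hour. Take the mean over the three acid levels and divide it by the parent's mean from the same preculture sugar. Keep the results as two ranked tables.

Finally, run the best isolates from each table beside the parent in your own switchgrass hydrolyzate. Compare volumetric ethanol productivity along with specific rates, and scale up the strain that performs best there.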